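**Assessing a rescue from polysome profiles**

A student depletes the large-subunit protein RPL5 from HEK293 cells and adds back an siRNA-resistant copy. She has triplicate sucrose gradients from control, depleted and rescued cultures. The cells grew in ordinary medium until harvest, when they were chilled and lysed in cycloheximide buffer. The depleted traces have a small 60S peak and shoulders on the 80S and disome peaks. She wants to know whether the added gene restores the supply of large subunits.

The shoulders are halfmers, which are mRNAs carrying complete ribosomes and an extra 40S subunit. Measuring their disappearance is the standard approach, and it is appropriate here.

Halfmers mislead when they are used to measure ZNF598 activity after an anisomycin challenge. That drug produces them even in ZNF598-knockout cells, so one must instead score the shift from polysomes into 60S and 80S. These cultures, however, received no collision-inducing challenge. Cycloheximide at lysis serves only to hold ribosomes in place. The halfmers have their familiar explanation, which is that 40S subunits wait at start codons when 60S partners are scarce.

The student should integrate the shoulders with the same boundaries in every trace and divide by total ribosomal absorbance to obtain H. Percentage rescue is then 100 × (Hdepleted − Hrescued)/(Hdepleted − Hcontrol), calculated for each biological replicate. She should also compare the ratio of free 60S to free 40S. If the shoulders recede and this ratio returns towards the control value, she can conclude that the supply of large subunits has recovered.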